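Many processes deliver most at moderate effort and less when forced. In yeast, for instance, nicking DNA at both ends of a row of repeated genes can lengthen the row. Two efficient nicks can achieve less than an efficient one with a weaker partner, possibly because coincident breaks spoil repair. Success under mild conditions cannot simply be scaled up.

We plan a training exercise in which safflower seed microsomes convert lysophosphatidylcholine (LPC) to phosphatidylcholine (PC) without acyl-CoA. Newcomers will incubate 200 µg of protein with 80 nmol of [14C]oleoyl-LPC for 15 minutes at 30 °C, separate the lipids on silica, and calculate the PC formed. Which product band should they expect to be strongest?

The recipe uses a heavy input with no milder comparison, which risks overshooting the best yield. LPC dose takes the place of nicking strength, and PC that of added genes. The analogy cannot name the product that takes over, but limited evidence in safflower points to free fatty acid, by an unknown mechanism. Trainees may therefore decide that these membranes mainly hydrolyse LPC. With a dose near the native pool, expect about three quarters of product label to reflect transacylation.

1. Measure the batch's own LPC, typically about 14 nmol/mg protein.
2. Add that much or slightly less, here about 2–2.5 nmol.
3. Sum the counts in PC and its probable derivative, diacylglycerol, as T.
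4. Multiply stock specific activity by added LPC over total LPC to obtain S, and estimate PC formed as T/(2S).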